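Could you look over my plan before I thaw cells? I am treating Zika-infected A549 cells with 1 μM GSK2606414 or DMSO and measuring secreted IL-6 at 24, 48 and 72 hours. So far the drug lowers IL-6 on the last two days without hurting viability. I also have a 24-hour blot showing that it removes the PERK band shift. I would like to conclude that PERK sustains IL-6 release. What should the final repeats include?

The most important addition is phosphorylated and total IRE1α, blotted beside PERK at every harvest. In this system, expect the drug to partially lower IRE1α phosphorylation at 48 and 72 hours while sparing it at 24. Your blot therefore misses the days that matter. The evidence for this pattern is limited, so confirm it yourself.

1. Harvest mock and infected cells, with and without drug, in at least three independent experiments. Include thapsigargin controls with and without drug, and probe a loading control.
2. Calculate R = phospho-IRE1α / total IRE1α at each time. Percent inhibition is 100 × (1 − R with drug / R with DMSO). Use a paired test on log R, and inspect totals separately.
3. Do not substitute ATF4 or spliced XBP1, which fade while the sensors remain phosphorylated.
4. Titrate at an affected time, reading both sensors, but expect that no dose may separate them.

If both respond, report that IL-6 fell with both sensors affected. Then test PERK's role by depletion or with an unrelated inhibitor.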